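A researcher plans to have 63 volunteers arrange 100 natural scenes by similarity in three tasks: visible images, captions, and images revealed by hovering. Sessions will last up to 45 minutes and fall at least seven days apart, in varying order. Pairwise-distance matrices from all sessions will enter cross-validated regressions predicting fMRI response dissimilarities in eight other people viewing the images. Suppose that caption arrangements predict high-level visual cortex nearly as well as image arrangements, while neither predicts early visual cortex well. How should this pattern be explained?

Supposing the interpretation proved wrong despite good cross-validation, I would look first at memory. Volunteers who had seen the images might arrange captions from recollection, and cross-validation would not detect that. But to produce near-equal prediction, they would need to match many of 100 captions to remembered pictures and recover relationships the words did not already supply, at least a week later. Recognition can last that long, but detailed recall is much weaker, and varying the order means some arrange captions before seeing any image. I expect a small contribution at most, which those caption-first volunteers could confirm.

I also wonder whether early visual cortex is simply measured too noisily. It normally responds reliably to natural scenes, so this seems unlikely, and its noise ceiling would show it.

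I would explain the pattern by shared scene content. Whether given pictures or sentences, people group scenes largely by objects, actions and settings, and high-level visual cortex is organized along similar lines. Early visual cortex follows retinotopic contrast, orientation and spatial frequency, which both arrangements mostly ignore. Captions thus preserve most of the structure linking these judgments to high-level responses, though that does not show the cortex uses a linguistic code.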